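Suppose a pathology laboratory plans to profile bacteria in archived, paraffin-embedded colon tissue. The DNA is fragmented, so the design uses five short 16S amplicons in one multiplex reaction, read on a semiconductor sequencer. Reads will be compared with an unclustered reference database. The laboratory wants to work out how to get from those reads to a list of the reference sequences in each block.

Start with one template. It yields reads only where primers bind, and only as far as the instrument reads. Call those stretches, taken together, its signature.

The expected read counts are a sum of signatures weighted by abundance. If two references have the same signature, shifting abundance between them changes nothing. The data therefore determine only their total, at any depth.

Adding a region can split such a group, but only if its members differ there. In unclustered May 2013 Greengenes, six regions spanning about 80% of the gene shrink groups greatly yet single out only about 40% of entries. Coverage does not give this panel's rate, so it must be counted.

Run in silico PCR with at most two mismatches per primer, extract the bases read, and group identical signatures. Uniqueness is the number of entries left alone divided by all distinct entries.

The laboratory should plan from that fraction, fit group totals jointly across its five regions, and list each group with its effective candidate number, the exponential of Shannon entropy over its members.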